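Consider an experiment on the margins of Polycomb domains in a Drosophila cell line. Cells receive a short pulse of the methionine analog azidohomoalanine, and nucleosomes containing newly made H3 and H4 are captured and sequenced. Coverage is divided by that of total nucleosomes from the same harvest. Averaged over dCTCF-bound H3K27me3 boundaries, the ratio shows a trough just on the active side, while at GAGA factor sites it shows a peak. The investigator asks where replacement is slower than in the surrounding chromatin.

The interpretation of a chromatin profile depends on what was captured. Trouble arises when H3.3 abundance stands in for replacement. The two agree broadly across the genome and at GAGA factor sites, yet at dCTCF-bound boundaries low-salt H3.3 can peak where turnover is locally reduced.

In this experiment, nucleosomes were selected because their histones were made during the pulse. The signal therefore records recent incorporation directly, and no inference from a variant is involved. Dividing by total nucleosomes has also accounted for a simple shortage of nucleosomes at the site.

The profile can be read at face value. Orient the boundaries with their active sides facing the same way, and divide the mean ratio in the trough by the mean in each neighboring flank. Values reproducibly below one indicate locally slower replacement. The same calculation at the GAGA factor peak gives values above one, indicating faster replacement. State both conclusions as averages for these cells, since they establish neither the behavior of each site nor the cause of a boundary.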